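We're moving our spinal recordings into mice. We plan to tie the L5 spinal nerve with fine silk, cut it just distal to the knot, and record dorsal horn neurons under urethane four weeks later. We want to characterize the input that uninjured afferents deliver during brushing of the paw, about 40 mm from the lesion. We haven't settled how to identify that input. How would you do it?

Your surgery and your recording are a month apart, so you need to know what is connected on the recording day. A divided peripheral axon whose cell body survives can sprout, find the old nerve and follow it back to the skin. If that happens to L5 in your mice, brushing will excite injured and uninjured neurons together, and you will overestimate what the uninjured ones deliver.

In rats, L5 axons can detour around the knot, conducting from the sciatic nerve by two weeks and reaching the paw by three to four. For your mice this is a suspicion, but distance offers no protection: 40 mm at an upper rate of 4 mm/day is only ten days.

Settle it in a few separate animals at four weeks. Look beneath the ligature with a dissecting microscope for a translucent bridge. Then record from centrally cut L5 dorsal root filaments, covering most of the root, while stimulating the sciatic nerve and probing the paw.

If the route conducts, interrupt it in the main experiment. Record brush responses, free the stump, cut it and all regrowth at the original injury, and record again. Keep both sets, because in rats re-cutting also removes nearly all spontaneous L5 firing, which could change dorsal horn excitability. Finish by checking that sciatic stimulation no longer activates the L5 root, and label only the responses after a verified cut as uninjured input.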